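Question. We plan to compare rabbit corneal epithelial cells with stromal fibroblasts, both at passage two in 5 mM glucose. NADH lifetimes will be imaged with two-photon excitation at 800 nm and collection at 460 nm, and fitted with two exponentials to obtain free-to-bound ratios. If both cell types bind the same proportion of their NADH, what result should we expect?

Model answer. Cells built from different materials are being compared through one detection band. Anything else glowing there is credited to the target, and its share depends on the optical settings. In frozen leaves, for instance, one photosystem's emission trails beneath the other's, inflating estimates of energy transfer by an amount that varies with wavelength.

Here the epithelial cells alone are rich in keratin. Its blue fluorescence lasts about 1.5 ns, like that of bound NADH, so they will probably show a lower ratio and seem more oxidative. This is a suspicion carried over from skin keratinocytes.

In those cells, keratin passes for bound NADH even in a good fit, and interference climbs sharply from about 780 nm. Sweep both corneal cultures from 725 to 810 nm. A rise in mean lifetime toward 1.5 ns in the epithelium alone would implicate keratin. Collect the comparison at 720–750 nm, add a keratin knockdown if feasible, and call the ratios apparent.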